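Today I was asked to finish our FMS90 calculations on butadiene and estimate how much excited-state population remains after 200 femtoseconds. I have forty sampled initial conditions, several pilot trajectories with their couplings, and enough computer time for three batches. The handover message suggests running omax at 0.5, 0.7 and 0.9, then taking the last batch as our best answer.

These curves arise as parent Gaussians spawn children on another state and pass amplitude to them, so any useful child that gets refused is a lost route for decay. What does omax refuse? At the spawning point, it removes children whose overlap with the parent is below it. After back-propagation, it removes those whose overlap with an existing function is above it. The suggested series therefore opens one gate while closing another. At 0.9 I could find too much population left at 200 femtoseconds, with perfectly respectable norm and energy. Heading for 0.1 would just shut the other gate.

I will spend my three batches on 0.4, 0.5 and 0.6, keeping the same forty starting points, and quote the middle one. The support for that range is fairly thin, so I want to see it hold for butadiene. Any disagreement will send me to the spawn counts to learn which gate is responsible.

Before submitting, I will use the pilot couplings to put csthresh where the peaks begin rising. That parameter really does converge as I lower it.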